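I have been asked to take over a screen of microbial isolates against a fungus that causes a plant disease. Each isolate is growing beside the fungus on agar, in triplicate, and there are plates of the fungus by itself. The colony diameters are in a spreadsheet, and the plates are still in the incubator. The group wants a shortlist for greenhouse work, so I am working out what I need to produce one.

A small colony can be fully alive, and a large one can have died after it spread. Sorting the spreadsheet could therefore discard the very isolates that kill.

So I need those plates. From every one, including controls and unimpressive pairings, I will move an equal plug of pathogen to fresh agar, cutting at the same position and avoiding the antagonist. Once control plugs have grown well, vitality is 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests death, unless the antagonist has come along and is still suppressing growth. Beside that goes inhibition, 100 × (C − T)/C, from the diameters alone (C) and paired (T).

I also need a second pathogen strain, since killing may not carry over, and a non-antagonistic isolate, since even an inactive neighbor reduces growth.

I will favor isolates that sharply cut regrowth of one strain and inhibit the other beyond that neighbor's effect. Killers have not been shown to protect plants better, so strong reversible inhibitors will go forward too, all after identity and safety checks.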